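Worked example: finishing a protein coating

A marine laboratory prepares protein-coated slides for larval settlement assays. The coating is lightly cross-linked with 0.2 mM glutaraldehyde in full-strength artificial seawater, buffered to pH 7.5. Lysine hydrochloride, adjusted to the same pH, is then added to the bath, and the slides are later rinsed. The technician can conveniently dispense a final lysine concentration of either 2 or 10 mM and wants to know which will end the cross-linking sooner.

The standard choice is the larger excess of amine. Its weakness is that an amine hydrochloride delivers one mole of chloride per mole of quencher, and salt appears to slow the reaction with glutaraldehyde. In a dilute buffer, a dose of a few hundred millimolar multiplies the ionic strength several times and may act more slowly than a moderate one. Such cases call for timed readings across several doses, with a control brought to matching salt content with NaCl.

The deciding question is therefore how much the quencher changes the salt content of the bath. Seawater already contains roughly 550 mM chloride. Going from 2 to 10 mM lysine hydrochloride adds 8 mM more, and 8/550 is about 1.5%. The amine concentration rises fivefold while the salt stays practically constant. Whatever effect seawater has on the rate is present at both doses.

Ordinary kinetic reasoning applies here, and a salt-matched control would add nothing useful. The technician should use 10 mM, a fiftyfold molar excess over glutaraldehyde, and rinse the slides as planned.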